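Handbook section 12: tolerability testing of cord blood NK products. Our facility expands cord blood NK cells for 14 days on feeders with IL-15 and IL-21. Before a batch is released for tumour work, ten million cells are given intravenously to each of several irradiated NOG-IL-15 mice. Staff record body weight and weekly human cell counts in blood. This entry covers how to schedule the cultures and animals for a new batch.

1. Grow surplus cells, because numbers may drop in step 3.
2. Give 0.9 Gy on culture day 10, confirming the dose on our irradiator. In this strain, 1.5 Gy can itself cause marked weight loss.
3. **On day 12, wash every batch and reseed without any cytokines, including IL-15.** This step matters most. Cells fed until harvest arrive activated and can cause weight loss within 24–48 hours, severe with some donors. Resting can prevent this without reducing engraftment.
4. On day 14, recount viable cells and stain them beside an unrested aliquot before injecting. CD69 should fall while CD16, NKp46, NKG2D and CD38 persist, indicating quieter cells that keep their receptors.
5. Weigh mice before irradiation, at injection and daily. Include irradiation-only controls to separate radiation toxicity from cell toxicity.
6. If the cells still cause weight loss, extend the rest towards four days, provided viability holds.

Evidence is limited and other laboratories report mixed results. Pilot each cord blood donor, checking for stable weight and undetectable plasma human interferon-gamma.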